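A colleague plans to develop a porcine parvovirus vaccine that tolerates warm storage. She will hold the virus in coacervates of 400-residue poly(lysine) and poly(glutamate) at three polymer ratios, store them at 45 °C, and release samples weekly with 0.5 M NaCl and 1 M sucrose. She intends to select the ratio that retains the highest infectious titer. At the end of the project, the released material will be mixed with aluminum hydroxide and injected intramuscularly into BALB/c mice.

The mouse work belongs at the start. Parvovirus prepared this way raises less IgG than the same nominal dose of free virus, even when it is unheated and infectious. Her best ratio could therefore keep its titer and still give a weaker antibody response.

She should immunize four groups with unheated material: coacervate-derived virus, free virus in buffer, free virus in her release solution, and polypeptides alone. Alum doses should match throughout, as should antigen doses in the virus groups. She should then titrate the sera by ELISA against native virus and divide the coacervate group's geometric mean titer by that of each free-virus group, giving confidence intervals.

The release-solution group matters because the polypeptides, the salt and sucrose, or leftover droplets could each be responsible. If that solution alone lowers IgG, dilution or exchange is the first thing to try, with a check that droplets do not re-form. Otherwise she should try removing the polypeptides before adding alum, measuring antigen loss. Either remedy needs confirming by antibody response. The ratio screen should wait for the sera.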